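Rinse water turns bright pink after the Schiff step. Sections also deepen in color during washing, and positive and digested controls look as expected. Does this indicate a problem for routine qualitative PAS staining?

No, both are normal. Washing removes the sulfite and acid that keep Schiff reagent colorless, so carried-over reagent turns the water pink while the color in the sections develops fully. Your positive and digested controls confirm that the stain is working.

Keep washing in gently running tap water for 5 to 10 minutes, until the runoff is clear, then counterstain and mount as usual.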